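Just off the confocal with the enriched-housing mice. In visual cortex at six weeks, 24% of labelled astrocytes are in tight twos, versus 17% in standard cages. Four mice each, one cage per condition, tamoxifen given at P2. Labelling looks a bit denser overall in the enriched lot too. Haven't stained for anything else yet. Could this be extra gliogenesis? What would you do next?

It could be, but tight twos are a poor measure of division, and my first bet for the difference is the denser labelling. The more cells you label, the more often unrelated ones sit side by side. At low density, chance pairing rises roughly in proportion, so about 40% more labelling could explain your whole difference if most pairs are coincidental.

Next likeliest is a litter or cage effect. With one cage per condition you effectively have one replicate each, and tamoxifen uptake at P2 varies between pups and litters. Astrocytes also divide vigorously in the week after P2, so many true sister pairs will predate enrichment if it began at weaning. Sisters separate less as the cortex matures and some seem to stay together, so pairs are still common at three weeks, when division has nearly stopped. Yours may be those same pairs, though persistence to six weeks is less certain, and more pairs could just mean less separation. Extra gliogenesis comes last, although it could raise both pairing and density, so it remains open.

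Start with the images you have. Recount blind using a fixed three-dimensional distance, such as one nuclear diameter (about 6 µm) between centres, and plot pairing against labelled density for each mouse. Then randomly place the same number of cells within each layer many times to estimate chance pairing. If the excess over chance is similar in both groups, density explains it. An excess suggests sisters, but doesn't date their division. With a multicolour reporter, mixed-colour pairs give you an even better estimate of coincidence. Check litter and dosing records too.

Then stain spare sections for Sox9 and count all astrocytes. A higher labelled fraction with unchanged total density points to recombination efficiency, whereas more astrocytes overall would support gliogenesis, though a small increase could be hard to detect. Measure cortical thickness as well, since enrichment can change it. Ki67 is worth adding, but it only shows division at harvest, so a negative won't settle anything.

If the effect survives, repeat with littermates randomised across at least four cages per condition, analysed by cage. Collect some animals when enrichment starts for a baseline, including how many pairs already exist, and give the rest EdU during it, for example 0.2 mg/ml in drinking water. More EdU-positive, Sox9-positive cells, with Sox10 excluding the oligodendrocyte lineage, would be the convincing result.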